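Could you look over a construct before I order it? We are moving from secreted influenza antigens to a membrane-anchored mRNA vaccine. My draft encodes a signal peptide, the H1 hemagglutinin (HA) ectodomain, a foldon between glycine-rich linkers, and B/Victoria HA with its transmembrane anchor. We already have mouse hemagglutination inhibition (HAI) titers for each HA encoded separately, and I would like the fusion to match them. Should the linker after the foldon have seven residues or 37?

Use 37 residues, but swap the two HAs first, because their order matters much more. B HA can elicit weak HAI titers when another antigen precedes it, even with a long linker and foldons on both sides. Do not count on a membrane anchor to rescue it.

1. Encode the signal peptide, the B ectodomain, the foldon with its linkers, and finally H1 with its own anchor. Influenza A HAs remain immunogenic downstream.
2. Confirm that cells make the full-length protein and display it on their surface.
3. Immunize mice with the fusion alongside the separately encoded HAs, and measure HAI against both strains.
4. For each strain, subtract the control's mean log2 titer from the fusion's to get d. Report the geometric mean titer ratio, 2^d, with its confidence interval.
5. If fusion costs potency, deliver the affected antigen on a second mRNA.

B HA may need a free N-terminus to fold, although that explanation is untested. The rule rests on limited mouse evidence with one B/Victoria strain, so let your controls tell you how well your construct performs.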